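A peak at 4.8 Å is how X-ray scattering usually announces peptide β-sheets. I've been reading that some fibrils lack it, possibly because they pack obliquely, while infrared spectroscopy still finds their sheets. Whenever one signature stands for a whole class, unusual members can be written off as missing.

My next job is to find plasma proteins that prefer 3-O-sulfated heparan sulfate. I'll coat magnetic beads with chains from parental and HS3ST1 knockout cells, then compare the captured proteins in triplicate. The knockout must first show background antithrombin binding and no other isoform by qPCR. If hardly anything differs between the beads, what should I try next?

Antithrombin binding is my 4.8 Å peak. The physics differs, but it too reports just one subset, here certain 3-O-sulfated motifs. Proteins preferring the others could bind both sets of beads, and I'd wrongly decide that such proteins are rare.

Those two negative checks can't show that my comparison chains lack 3-O-sulfate. The evidence is sparse, but most can persist after this deletion. Before adjusting washes, I'll digest both preparations with heparin lyases I and II and quantify tetrasaccharides and disaccharides by LC-MS/MS with carbon-13 standards. My first screen will have tested only the structures that differ. For those that persist, I'll make beads with synthetic oligosaccharides with and without the 3-O-sulfate, remembering that extra charge alone could explain a preference.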